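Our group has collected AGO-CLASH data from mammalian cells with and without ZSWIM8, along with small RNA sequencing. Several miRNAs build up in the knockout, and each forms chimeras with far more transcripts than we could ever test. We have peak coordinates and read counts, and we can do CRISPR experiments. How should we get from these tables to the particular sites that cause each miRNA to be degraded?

A quick shortlist of the most abundant chimeras would probably be dominated by ordinary targets and could omit the real triggers. Counts combine expression, binding and ligation efficiency, while degradation usually needs extensive 3′ pairing that alters AGO's conformation. Accept chimeras as evidence of contact, avoid a high count threshold, and work through these steps.

1. Extend every peak about 10 nucleotides upstream, where the miRNA's 3′ end would pair, and predict the duplex.
2. Insist on a perfect 6mer, 7mer-A1, 7mer-m8 or 8mer seed match.
3. Retain sites in 5′ UTRs, 3′ UTRs and noncoding RNAs, even largely nuclear ones.
4. Remove duplexes with over seven consecutive mismatches following the seed.
5. Demand an unbroken run of at least six pairs within the miRNA's last 13 nucleotides.
6. Require positive vertebrate phyloP scores at both the seed match and the 3′-paired segment.
7. Use RNAhybrid to calculate the minimum free energy between the target and the miRNA's 3′ region alone. Rank from the most negative value.
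8. Check that known triggers land near the top. Results elsewhere are mixed, so this matters, although it is partly circular because the filters were modeled on such triggers.
9. Pick about three candidates per miRNA. Make sure your test cells express them and degrade that miRNA through ZSWIM8.
10. Screen by CRISPR interference, accepting a hit when two guides raise the miRNA without raising its passenger strand.
11. Delete each hit's endogenous site, since knockdown alone can mislead, and compare the deletion with and without ZSWIM8. If losing ZSWIM8 still raises the miRNA, suspect another trigger and combine deletions, because a dominant trigger can mask a minor one.

Expect most candidates to fail. If all do, consider redundancy, incomplete knockdown and tissue differences. Then loosen the filters, which miss triggers that are unconserved or have little 3′ pairing.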